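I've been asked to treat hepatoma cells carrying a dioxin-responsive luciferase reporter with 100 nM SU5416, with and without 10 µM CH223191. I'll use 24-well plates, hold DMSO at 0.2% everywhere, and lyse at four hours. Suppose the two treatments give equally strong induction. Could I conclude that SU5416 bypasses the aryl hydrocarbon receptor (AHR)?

Solvent is the obvious worry, but every well gets the same amount.

What bothers me is that I'd be arguing from an inhibitor's failure. A blocker can work against one activator of a receptor and poorly against another, so a surviving signal needn't come from elsewhere. Here I'd be treating CH223191 as a universal off switch, and might wrongly dismiss AHR.

In fact, SU5416 can keep most of its activity in this assay despite the hundredfold excess, while still requiring AHR. Nobody knows why, and reports are mixed, so I need to check our cells.

I'll titrate the antagonist against SU5416, with 1 nM TCDD in parallel to confirm that it works. Then I'll titrate SU5416, going below its EC50, with and without 10 µM antagonist. If blockade is weak, I'll compare AHR-deficient cells with receptor-restored ones. Induction should vanish in the first and return in the second, and that comparison will decide what I write.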